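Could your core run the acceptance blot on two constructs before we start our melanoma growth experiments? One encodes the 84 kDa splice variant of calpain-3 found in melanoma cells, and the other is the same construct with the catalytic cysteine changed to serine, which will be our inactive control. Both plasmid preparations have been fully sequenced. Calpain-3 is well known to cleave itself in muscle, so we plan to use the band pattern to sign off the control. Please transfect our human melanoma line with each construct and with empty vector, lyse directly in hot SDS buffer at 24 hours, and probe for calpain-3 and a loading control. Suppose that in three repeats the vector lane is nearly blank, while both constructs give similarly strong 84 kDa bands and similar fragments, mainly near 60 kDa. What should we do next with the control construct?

The nearly blank vector lane indicates that the bands come from the introduced constructs, so antibody cross-reaction and endogenous calpain-3 are unlikely explanations. Direct lysis in hot SDS leaves little opportunity for cleavage during extraction, and three concordant repeats argue against a handling accident. The fragments most probably formed in the cells.

Could the control still be an active protease? Full sequencing excludes a mistaken or additional mutation in the preparations. Serine is a very poor substitute for the cysteine nucleophile in this enzyme family, and any residual activity should fall far short of producing a wild-type pattern. Trace endogenous calpain-3 cannot be wholly excluded as the agent, but cleavage by it would not make the mutant active either.

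The weaker assumption is that fragments report self-cleavage in this setting. That expectation comes from muscle, whereas this is a different splice variant in a different cell. Calpain-3 has exposed, protease-sensitive regions, and melanoma cells contain other proteases, including the ubiquitous calpains, that could cut either construct into similar pieces. Transfection stress might encourage this, and the vector lane would not reveal it because there is almost no calpain-3 there to cut. Equally strong full-length bands also suggest that the wild type is undergoing little self-cleavage, since rapid autolysis should deplete it relative to the mutant.

The blot therefore confirms comparable expression but cannot grade catalytic activity. Remaking the mutant would almost certainly reproduce the same bands. The more serious consequence concerns the wild type, because if it is largely dormant in these cells, identical growth curves would say little about what its protease activity can do.

The control should be kept, with high confidence that it is inactive, and the band pattern dropped as its acceptance criterion. Before the growth experiments, both proteins should be compared in one functional test, using non-denatured extracts with and without calcium, and calpastatin to restrain the ubiquitous calpains. Cleavage confined to the wild type would validate the pair. If neither responds, it is the wild type's activity that remains unproven.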